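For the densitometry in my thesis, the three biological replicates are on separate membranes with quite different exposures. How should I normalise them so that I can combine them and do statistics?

Normalise within each membrane, then treat membrane as a block in the statistics. This works provided each carries all conditions and no bands are saturated.

Subtract background, divide each band by its lane's total protein or a validated loading control, and take log2. Use a paired t-test for two conditions, or repeated-measures ANOVA matched by membrane with Dunnett's comparisons against control for more. Exposure differences then cancel, and n is three.

For the figure, show all three points as fold change over their own control, but avoid an unpaired test against controls all set to 1, since those have no variance. If the control is faint, scale to the membrane's summed signal instead. If conditions were split across membranes, rerun with a shared reference sample.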